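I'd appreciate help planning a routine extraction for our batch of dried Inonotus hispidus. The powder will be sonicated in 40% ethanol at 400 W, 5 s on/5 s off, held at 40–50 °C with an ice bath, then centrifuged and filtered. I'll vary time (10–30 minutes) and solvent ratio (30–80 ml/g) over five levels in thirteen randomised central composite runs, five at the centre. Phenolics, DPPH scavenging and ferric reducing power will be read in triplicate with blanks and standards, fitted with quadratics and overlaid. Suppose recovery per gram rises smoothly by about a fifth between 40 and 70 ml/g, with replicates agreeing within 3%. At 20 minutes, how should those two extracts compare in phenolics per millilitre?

The 70 ml/g extract should contain about 30% less phenolics per millilitre than the 40 ml/g extract, even though it recovers more from each gram of powder.

Concentration is recovery per gram divided by solvent volume per gram. Recovery rises 1.2-fold while volume rises 1.75-fold, so the concentration ratio is 1.2/1.75, or about 0.69. For illustration, 20 mg/g at 40 ml/g gives 0.50 mg/ml, whereas 24 mg/g at 70 ml/g gives 0.34 mg/ml.

Could a quadratic fitted to thirteen runs mislead you here? Recovery would have to rise by 75% for the concentrations to be equal. You have a smooth rise of about 20%, replicates within 3%, and both ratios inside the design range, so fitting error cannot plausibly close that gap.

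DPPH scavenging and reducing power will probably also be lower for equal volumes of the 70 ml/g extract. Express all three responses per gram of dry powder for your overlay if total recovery is the goal, and favour 40 ml/g if you want a stronger extract with less solvent to remove.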